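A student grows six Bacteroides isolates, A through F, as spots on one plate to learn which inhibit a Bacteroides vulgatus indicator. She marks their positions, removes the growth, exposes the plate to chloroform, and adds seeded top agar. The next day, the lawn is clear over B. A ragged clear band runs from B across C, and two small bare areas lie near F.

**1. Can she report B, C, and F as producers?**

No. A poorly diffusing peptide can remain on the surface and be carried along by molten top agar, so B alone could explain everything. B is a candidate, C is unresolved, and the patches cannot be credited to F merely for being close. Nor should she dismiss them as plaques or damage.

**2. What would identify the source?**

She should grow all six on separate, replicated plates, include producer-free controls, and vary and record the pouring direction. A producer will inhibit again when alone, probably in another shape. The carrying effect has little direct evidence behind it, so she should see whether streaks turn with the pour. Comparable gaps in the controls would implicate the overlay itself.

**3. Does the long band show that the inhibitor is potent?**

It does not, since its length may reflect flow. To measure potency, she should place about 5 µl of each serial peptide dilution on an overlay that has already set, with solvent alone for comparison.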